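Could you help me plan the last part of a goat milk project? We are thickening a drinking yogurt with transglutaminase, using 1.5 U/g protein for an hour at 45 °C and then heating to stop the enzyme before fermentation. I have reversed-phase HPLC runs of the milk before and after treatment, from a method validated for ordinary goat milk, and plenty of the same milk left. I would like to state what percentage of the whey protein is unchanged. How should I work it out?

The essential addition is a gel. In cross-linked milk, whey peaks can enlarge even while the monomers are being used up, probably because linked products leave the column at the same time. Casein is so plentiful that a little overlap could conceal a real loss. Your validation does not cover this, and another HPLC method may not cure it. I cannot tell you the size of the error in goat milk, so test your own process.

1. Prepare milk at 0, 0.75, 1.5 and 3 U/g, all incubated and inactivated alike. Keep an unheated portion to reveal what heat alone does.

2. Express each whey peak relative to the heated zero-dose sample. The enzyme makes no new whey protein, so an increase beyond repeatability means interference. An unchanged peak may simply reflect overlap balancing loss.

3. Run everything on non-reducing SDS-PAGE, using a 4–20% gradient, equal milk volumes and milk protein standards. Give this step the most weight. If whey monomer bands weaken as the dose rises, the proteins are being modified. Your percentage needs calibrated densitometry and is 100 × treated monomer / control monomer. Surviving bands do not prove native folding. Avoid substituting size-exclusion chromatography, where casein monomers overlap whey proteins.

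4. Obtain a bulk figure by bringing the milk to pH 4.6, which precipitates casein and denatured whey protein. Filter at 0.45 µm and measure filtrate nitrogen by Dumas combustion. Correct for dilution, subtract non-protein nitrogen and multiply by 6.38. Divide treated by control concentration to get retention. This cannot distinguish individual proteins and includes any acid-soluble cross-linked material, so put the filtrate on a gel too.

5. Claim negligible loss only if these independent measurements support it with enough precision. That outcome is possible, since loss depends on the enzyme preparation and conditions. Meanwhile, give the areas and say that preservation has not been confirmed.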